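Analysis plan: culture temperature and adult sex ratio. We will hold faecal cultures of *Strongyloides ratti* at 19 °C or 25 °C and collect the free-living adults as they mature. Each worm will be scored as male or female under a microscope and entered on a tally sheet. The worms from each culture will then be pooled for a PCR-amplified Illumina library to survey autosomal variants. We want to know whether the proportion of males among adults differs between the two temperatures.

Libraries of this kind need care when sex is inferred from read depth. In amplified Illumina libraries, single XX infective larvae of this species give an X:autosome depth ratio of around 0.7, so females can appear partly male. That number rests on one dataset and results vary among laboratories, which is why anyone counting males from depth should first check known females under their own protocol.

Here, every adult is sexed by its anatomy before any DNA is extracted. Read depth never enters the sex ratio, so a shortage of X reads cannot alter it, and this question needs no female reference libraries.

For each culture, we will divide the number of males by the total number of adults scored. We will model the male and female counts by binomial regression, with temperature as the predictor, treating cultures as the replicates and allowing for extra variation between them. We will report the temperature effect and its 95% confidence interval directly from the microscope counts.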